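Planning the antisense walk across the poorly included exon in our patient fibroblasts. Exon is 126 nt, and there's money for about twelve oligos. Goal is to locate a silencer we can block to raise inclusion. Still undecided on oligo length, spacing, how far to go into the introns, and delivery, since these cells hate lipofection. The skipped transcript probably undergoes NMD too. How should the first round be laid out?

I'd use 18-mers with full 2'-MOE phosphorothioate chemistry, avoiding gapmers, which degrade the transcript. Tile seven end to end across the exon, put two downstream at about +10 to +27 and +28 to +45, one upstream of the branch point, and keep two for a scrambled control and a proven splice-switching control. The outermost exon oligos may worsen skipping, so nudge them a few bases inward.

Deliver by nucleofection, starting around 0.5 and 2 µM, and harvest at 24 to 48 hours. Free uptake at 5 to 10 µM for several days is the fallback.

Read out by RT-PCR across the flanking exons, with and without cycloheximide (100 µg/ml, four to six hours). Skipping 126 nt preserves frame, so NMD is unlikely unless the new junction creates a stop. Refine hits in 2 to 3 nt steps.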